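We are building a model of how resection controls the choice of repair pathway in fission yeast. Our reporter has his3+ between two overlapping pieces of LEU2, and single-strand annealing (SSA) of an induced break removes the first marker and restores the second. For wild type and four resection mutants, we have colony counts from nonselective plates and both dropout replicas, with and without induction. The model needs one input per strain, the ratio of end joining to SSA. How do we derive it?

Dividing His− Leu− by His− Leu+ counts could give the model a pathway switch that never occurred. To see why, follow how a colony gets its score.

A Leu+ score requires both rebuilding LEU2 and growing visibly without leucine by scoring day. A colony can achieve the first and miss the second, possibly through slow repair or silencing, although the cause is unknown.

Suppose S colonies completed SSA, a fraction g of them grow on the replica, and E colonies lost both markers through end joining. Ignoring other events, the His− Leu+ count is P = gS, and the double-negative count is D = (1 − g)S + E. Thus D/P equals E/S only when g is 1. Two counts cannot determine three unknowns, and replicates repeat the same bias.

The missing measurement is f, the fraction of double negatives carrying the SSA product. Since fD = (1 − g)S, it follows that **S = P + fD**.

1. Recover at least 10–20 double negatives per strain from the nonselective plates.
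2. Amplify and sequence their junctions beside parental and Leu+ controls. Intact LEU2 lacking the intervening DNA counts toward f. Only observed end-joining junctions count toward a second fraction, e. Failed amplifications stay unresolved.
3. Correct the counts for uninduced background. SSA among N survivors is (P + fD)/N, and your ratio is eD/(P + fD).
4. Carry binomial intervals for f and e into the model. A small e needs more sequencing.
5. Test for delay directly, using a qPCR time course of the rebuilt junction normalized to each strain's 24-hour value. Read it beside qPCR across the break relative to an uncut locus, because slow cutting also delays product.
6. Keep survival, timing and junction type as separate results.

Evidence for this error is limited, so measure f in every strain. Near zero, the plate estimate of SSA stands. Near one, almost all the apparent end joining disappears.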